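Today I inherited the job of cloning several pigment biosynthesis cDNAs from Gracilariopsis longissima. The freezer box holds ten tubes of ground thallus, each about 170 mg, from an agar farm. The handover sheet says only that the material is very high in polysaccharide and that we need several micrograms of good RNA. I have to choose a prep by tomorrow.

The detail that matters is that Gracilariopsis is a red agar producer, without the heavy phenolic and alginate load that makes CTAB worthwhile in browns. Choosing CTAB/LiCl just for the polysaccharide could leave me with a quarter of the RNA or less, and probably in worse condition. I need fast RNase inactivation and little handling. I will vortex the frozen powder straight into guanidine buffer, spin it clear, add an equal volume of ethanol and purify on a silica column. Since species coverage is thin, I will first check yield and integrity in triplicate.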